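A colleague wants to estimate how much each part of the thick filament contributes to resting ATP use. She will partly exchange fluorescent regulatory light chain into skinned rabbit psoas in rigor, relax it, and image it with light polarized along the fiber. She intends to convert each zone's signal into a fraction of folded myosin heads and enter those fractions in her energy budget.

The budget could inherit a false excess of folded heads, because this exchange makes the light chain brightest near the filament's center, and brightness also depends on label density. Since labs report differing patterns, she should compare her total intensity with evenly labeled filaments blurred by her measured point spread function, fitting zonal densities if they disagree. She should then combine the four parallel and perpendicular excitation and emission images into intensity-normalized P2 = (3⟨cos²θ⟩ − 1)/2, θ being the probe-to-filament angle. I recommend basing the folding estimates on zonal P2 fitted with that blur.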